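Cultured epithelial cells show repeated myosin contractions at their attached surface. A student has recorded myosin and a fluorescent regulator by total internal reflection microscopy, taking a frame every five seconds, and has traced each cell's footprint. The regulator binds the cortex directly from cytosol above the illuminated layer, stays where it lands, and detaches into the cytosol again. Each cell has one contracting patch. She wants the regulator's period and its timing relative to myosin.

The right measurement follows from where the light comes from. Let the patch occupy fraction p of the footprint and brighten by ΔI, while the remainder dims by L. The footprint mean changes by

ΔM = pΔI − (1 − p)L.

When a patch draws protein from the surrounding surface, conservation requires L = pΔI/(1 − p), and so ΔM = 0. Redistribution of this kind hides myosin phosphatase pulses in fly follicle cells, and it calls for comparing a small region on the myosin patch with the whole cell.

Here, however, molecules arrive from above the illuminated layer and stay where they bind. The surrounding surface supplies nothing, so L is essentially zero and ΔM = pΔI. The footprint mean is a scaled copy of the patch signal. Scaling changes neither period nor delay, so ordinary whole-cell averaging is correct.

The student should average both channels over each footprint, correct bleaching, and normalize each trace to its mean. The period is the first nonzero-lag autocorrelation peak. The delay is the τ that maximizes corr[myosin(t), regulator(t + τ)], and it is positive if the regulator comes second.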